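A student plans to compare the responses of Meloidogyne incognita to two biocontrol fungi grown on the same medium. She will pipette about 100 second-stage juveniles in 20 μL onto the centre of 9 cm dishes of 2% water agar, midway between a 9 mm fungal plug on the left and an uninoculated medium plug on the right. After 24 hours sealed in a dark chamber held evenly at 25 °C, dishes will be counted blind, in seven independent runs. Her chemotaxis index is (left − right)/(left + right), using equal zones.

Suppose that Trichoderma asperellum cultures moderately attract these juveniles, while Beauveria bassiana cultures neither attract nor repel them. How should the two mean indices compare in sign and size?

I'll start with what the index measures. The fungus is on the left, so attraction gives a positive value, repulsion a negative one, and indifference about zero. Over 24 hours, soluble and volatile cues can spread over centimetre distances, and juveniles can travel that far on water agar, so a moderate preference should be able to show itself.

Could the plate send them left or right regardless of the fungus? With the test plug always on the left, a consistent side bias would look like chemotaxis, and these juveniles do follow very shallow temperature gradients. To shift the index by 0.2, though, something would have to turn an even split into 60:40 on average across runs. The chamber is dark and evenly heated, sealing limits uneven drying, and the start point and zones are symmetrical. I see nothing likely to produce that much bias. A slightly off-centre drop would mostly add scatter, and a small shared bias would move both means in the same direction without reversing their order. Rotating the dishes between positions is a cheap precaution, but my prediction doesn't depend on it.

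I also wonder about the medium, which releases nutrients and salts. However, each fungal plug faces a plug of that same medium, so its contribution should largely balance. Changes the fungus makes to it are part of the culture's effect, which is what she is comparing.

I therefore expect a moderately positive mean for Trichoderma asperellum and a mean near zero for Beauveria bassiana. As a rough illustration, 60 to 70% of scored juveniles on the Trichoderma side would give +0.2 to +0.4, while Beauveria dishes would scatter on either side of an even split. The Trichoderma index should be both higher and larger in magnitude.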